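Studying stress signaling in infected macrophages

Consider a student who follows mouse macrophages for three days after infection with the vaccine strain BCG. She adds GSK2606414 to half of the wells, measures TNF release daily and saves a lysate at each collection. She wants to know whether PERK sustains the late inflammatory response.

She should blot phosphorylated and total IRE1α beside PERK at every collection, comparing the phosphorylated-to-total ratio between drug and vehicle. An early check can overstate selectivity. In Zika-infected A549 cells, this inhibitor partially reduces IRE1α phosphorylation at 48 and 72 hours but not at 24, and titration may not separate the effects. ATF4 and spliced XBP1 are poor substitutes because they can fade while the sensors stay phosphorylated. Evidence from one system cannot predict her macrophages' behavior. If both sensors change, she needs PERK depletion or an unrelated inhibitor before crediting PERK.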